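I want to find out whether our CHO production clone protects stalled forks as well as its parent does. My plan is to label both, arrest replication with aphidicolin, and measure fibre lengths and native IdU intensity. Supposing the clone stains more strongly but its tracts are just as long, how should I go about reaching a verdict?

I couldn't pass the clone on length alone. Hydroxyurea-stalled, RAD52-inhibited MRC5SV40 fibroblasts also keep full-length tracts while accumulating nascent single-stranded DNA, and an S1 nuclease protocol uncovers MRE11-dependent shortening there. My cells and drug differ, so I need to check whether that applies.

That means six preparations, with clone and parent each spread directly, mock digested and S1 digested, all sampled before double-strand breaks build up.

For digestion I'll permeabilise for 5–10 minutes with 300 mM sucrose, 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂ and 0.5% Triton X-100. Next come washes in PBS and acetate buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). I'll incubate at 37°C for 30 minutes with 20 U/mL S1, leaving mocks in plain buffer, wash with buffer and then 0.1% BSA in PBS, and scrape, pellet and spread.

A clone-parent difference emerging in the mock would send me back to my handling. If only S1 shortens the clone's tracts relative to the parent's, I'll record concealed single-stranded DNA and try rescuing that arm with 50 µM mirin.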